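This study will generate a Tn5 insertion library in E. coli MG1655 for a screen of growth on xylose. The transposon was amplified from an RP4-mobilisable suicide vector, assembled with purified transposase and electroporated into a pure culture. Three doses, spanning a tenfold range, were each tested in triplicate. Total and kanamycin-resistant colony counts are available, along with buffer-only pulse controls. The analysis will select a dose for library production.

Doses will be compared directly by insertion yield. Raising input can backfire when live RP4 donors deliver a vector without entry exclusion, because repeated mating can kill recipients. Expressing trbK from the transferred DNA addresses that problem. Here the vector served only as a PCR template, and the cells received DNA by electroporation. They never encountered donors, so the construct will be used unchanged.

For each reaction, mutant yield will be calculated as resistant colonies multiplied by the dilution factor and by the ratio of recovery volume to plated volume. Buffer-only controls will reveal background resistance and provide a reference for viable counts. Any pulses that arced will be reported and excluded.

Replicate yields will be plotted against dose with their means. The dose giving the most mutants per electroporation will be chosen, with the lower dose preferred where yields are similar. Recovery will be kept short and uniform to limit the multiplication of siblings. Production reactions will then be pooled, and insertion sites sequenced to confirm coverage before the xylose screen.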